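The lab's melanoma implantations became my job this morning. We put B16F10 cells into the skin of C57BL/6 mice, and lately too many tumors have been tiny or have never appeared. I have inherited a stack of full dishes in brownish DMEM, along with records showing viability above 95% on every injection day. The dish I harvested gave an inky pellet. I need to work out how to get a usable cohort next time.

My first instinct is to trust the cells, since they are alive and making melanin. But trypan blue cannot tell me whether they will grow in a mouse. Full dishes, brown medium, and a black pellet suggest overgrown cells, which turn dendritic and make tumors poorly. I should be seeing gray or white.

Could thinning them out rescue them? Possibly, as the change has not been shown to be permanent, but I will not spend mice on that hope. I will thaw another vial, split at 50–60%, and carry it for three to five passages without ever reaching 80%. Pellet color goes into the record at each spin, and black means starting again regardless of viability.

I still need 95% viable cells or better, kept on ice and injected within the hour. Each mouse, seven to nine weeks old with pink shaved skin, gets 2 × 10^5 intradermally.

The color evidence is limited, so I will log day 4 sizes beside it. I am looking for over 90% of mice above 2 mm.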